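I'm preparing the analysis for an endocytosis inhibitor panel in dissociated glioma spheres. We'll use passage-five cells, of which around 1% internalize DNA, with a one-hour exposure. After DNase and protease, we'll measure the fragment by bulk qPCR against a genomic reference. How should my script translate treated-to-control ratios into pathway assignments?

Unequal cell recovery needn't trouble you, given the genomic reference. But each ratio merges a responsive minority with everyone else, and opposing shifts subtract when merged. A crawling worm's overall bending can look unchanged in just this way, as undulation grows and turning declines.

For you, reduced uptake in the 1% could be outweighed by entry into the rest, so the script would discard a real pathway. Mouse carcinoma cells can show 5- to 30-fold increases despite stripping, probably from membrane damage. The culprits vary by cell type, so your panel needs its own check.

Collect fluorescent-DNA and impermeant-dye measurements at every dose. Have the script multiply the newly leaky fraction by its relative DNA brightness and divide by the competent fraction. Accept ratios only where this is well below the decrease sought. Label large rises "probable damage, pathway untested", and assign a route only where independent inhibitors pass the check and reproducibly lower the signal.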